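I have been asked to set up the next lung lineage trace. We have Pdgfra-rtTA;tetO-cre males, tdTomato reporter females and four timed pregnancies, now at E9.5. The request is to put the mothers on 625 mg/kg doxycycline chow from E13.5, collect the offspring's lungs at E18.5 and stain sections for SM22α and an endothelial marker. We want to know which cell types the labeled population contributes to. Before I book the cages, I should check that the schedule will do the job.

My first question is how the drug reaches the cells. Feeding the mother can fall short when labeling has to begin at birth, because newborns eat no chow and probably get too little doxycycline from milk. For that job I would inject each pup intraperitoneally with 100 mg/kg at P0 and then keep the mother on medicated food.

Our window, however, runs from E13.5 to E18.5. The animals are in the uterus throughout, and doxycycline reaches them across the placenta. Nothing depends on milk, and maternal chow is effective for prenatal induction, so I will follow the request as written.

Three females will change diet at E13.5. The fourth will stay on ordinary food to provide embryos of the same genotype for checking background, which should amount to only rare labeled cells. At collection I will score coverage as the share of PDGFRα-positive cells that carry tdTomato. Separately, I will score fate as the share of tdTomato-positive cells that carry each marker. I can book the cages today.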